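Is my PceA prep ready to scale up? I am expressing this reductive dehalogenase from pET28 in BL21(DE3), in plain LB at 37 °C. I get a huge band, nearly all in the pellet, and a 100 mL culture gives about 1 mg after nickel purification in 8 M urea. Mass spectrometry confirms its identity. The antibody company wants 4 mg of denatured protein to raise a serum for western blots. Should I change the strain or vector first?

Best answer: Keep both. Host choice becomes a concern when you need PceA to turn over substrate, because it must fold and acquire cobalamin and two iron-sulfur clusters. For that job, I would start with trc in DH5α plus a high-copy B12 uptake plasmid. But you are supplying denatured antigen, so cofactor loading is irrelevant, and yield and purity are the right criteria. T7-driven inclusion bodies suit you well. Grow about 600 mL to leave a margin, purify as before, check purity on a gel, and ask how much urea the company accepts.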